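Diamine crosslinkers are meant to tie polymer chains into a firm network. With 1,3-diaminopropane and acetoacetate-bearing polymers, however, an excess lowers the softening temperature. Linkers attached at one end probably curl into rings, using up sites without connecting anything.

Labelled lipid is likewise added to oilseed membranes to reveal how they convert it into a larger lipid. A great surplus reportedly yields mostly breakdown products, for reasons unknown. The chemistries are unrelated, but in each, oversupply diverts a process from its intended product.

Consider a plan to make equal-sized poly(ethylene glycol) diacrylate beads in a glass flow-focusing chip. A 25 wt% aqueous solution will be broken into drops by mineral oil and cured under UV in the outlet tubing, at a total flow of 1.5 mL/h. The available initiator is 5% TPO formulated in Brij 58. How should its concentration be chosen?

Initiator is the reagent one might oversupply here, and the diversion would be physical, from orderly drops to an irregular jet. With N-acryloyl glycine in a coaxial device, 0.1 wt% of this powder can wreck uniformity, probably through its surfactant, whereas 0.001 wt% cures 25 wt% monomer in about 20 minutes. For another monomer and chip, this is only a suspicion.

To settle it, test films at 0.1, 0.01 and 0.001 wt%, then compare droplets at fixed flows. If the suspicion holds, sizes should tighten as loading falls. Start production at the lowest loading that gels reliably, and keep the monomer concentrated. Allow at least ten film gel times under UV, beginning near 20 minutes, or 0.5 mL of tubing, and confirm conversion by FTIR.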